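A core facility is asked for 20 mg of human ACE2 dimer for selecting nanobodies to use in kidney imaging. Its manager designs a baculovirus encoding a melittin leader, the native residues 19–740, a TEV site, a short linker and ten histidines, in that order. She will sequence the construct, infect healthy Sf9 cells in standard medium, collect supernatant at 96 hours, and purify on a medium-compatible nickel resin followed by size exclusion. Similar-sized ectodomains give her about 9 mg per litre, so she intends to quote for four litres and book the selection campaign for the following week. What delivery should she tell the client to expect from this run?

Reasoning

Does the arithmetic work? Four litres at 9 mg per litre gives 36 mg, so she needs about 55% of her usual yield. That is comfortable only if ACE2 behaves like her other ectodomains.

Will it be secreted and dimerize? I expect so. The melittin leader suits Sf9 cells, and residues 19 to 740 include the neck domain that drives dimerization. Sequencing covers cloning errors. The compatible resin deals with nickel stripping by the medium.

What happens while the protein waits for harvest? It sits in the medium as a working enzyme. The native sequence is a zinc carboxypeptidase, which trims C-terminal residues, and her only purification handle is at the C terminus. Could it remove its own tag?

Reasoning only raises that suspicion. Limited experimental data indicate that the wild type is secreted normally by Sf9 cells but loses much of its tag by 96 hours, apparently through self-digestion. Nickel capture is then poor, and inhibitors at harvest are too late. She should expect far less than 36 mg and cannot promise 20.

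Does the client need activity? Not for imaging nanobodies. The known remedy is T371W, which blocks the substrate pocket while preserving the dimer and binding elsewhere. It keeps its tag and yields about 10 mg per litre without EDTA, whereas wild type protected with EDTA gives a tenth of that or less.

How would she tell whether it worked? She can blot pilot medium with anti-ACE2 and anti-His. Strong ACE2 with weak His means tag loss, as I expect for wild type. Two weak signals suggest poor expression. Two strong signals justify scaling up.

She should switch to T371W, quote four litres for the 20 mg, and book the campaign once that blot shows tagged protein.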